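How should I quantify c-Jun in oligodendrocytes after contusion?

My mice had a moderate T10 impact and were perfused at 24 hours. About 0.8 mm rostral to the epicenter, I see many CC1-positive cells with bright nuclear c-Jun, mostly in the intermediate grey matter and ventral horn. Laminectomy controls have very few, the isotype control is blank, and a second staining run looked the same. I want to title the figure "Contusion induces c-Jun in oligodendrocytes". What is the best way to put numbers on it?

Best answer: Most people would divide the double-positive cells by all CC1-positive cells and compare with sham. In your region, that may count neurons. A day after contusion, grey matter neurons close to the lesion can be CC1-positive, although the antibody still performs properly in sham grey matter and injured white matter.

Your controls cannot catch this. Shams lack the injury that brings it on, the isotype control says nothing about cell type, and neuronal labelling can be perfectly reproducible.

If neurons make up a fraction f of your CC1-positive cells, you are measuring f × N + (1 − f) × O, where N and O are the c-Jun-positive rates in those neurons and in real oligodendrocytes. Your title is a claim about O, but f and N could explain the whole increase.

Here is what I would do.

1. Split the analysis into grey and white matter, and match the distance from the epicenter across mice.
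2. Stain CC1, c-Jun and NeuN together. Estimate f from individual cells positive for both CC1 and NeuN, comparing injured animals with shams.
3. Look at the cells. A large soma with a large, pale nucleus suggests a neuron even without NeuN, which can fade after injury.
4. Above all, add SOX10, and demand a positive nucleus plus CC1 for every grey matter oligodendrocyte. Recompute c-Jun positivity per mouse for these cells and for neurons separately.
5. See whether the increase survives. A white matter increase would support expression in oligodendrocytes there, but would not identify your ventral horn cells.

This is a precaution built on limited evidence, with no established value for f, and your oligodendrocytes may really respond. If you cannot restain, write "c-Jun in grey matter cells of unresolved identity, possibly neurons". Avoid even "consistent with oligodendrocytes", and keep oligodendrocyte claims to white matter.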